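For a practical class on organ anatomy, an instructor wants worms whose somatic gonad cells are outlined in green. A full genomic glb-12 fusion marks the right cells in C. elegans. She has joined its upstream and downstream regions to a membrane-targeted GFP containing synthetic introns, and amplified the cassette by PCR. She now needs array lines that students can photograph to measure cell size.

Ordinarily she would inject just cassette and marker, but that omits something the gonad pattern requires: the native glb-12 introns. Synthetic introns aid general expression without replacing tissue-specific elements.

Co-injected molecules assemble into one array, so the missing DNA presumably need not arrive inside the cassette. It follows that she can skip recloning. She should amplify intron 1, introns 2 plus 3, and intron 4, purify the three products, and add each at 2–6 ng/µL. The mechanism is unproven, so she should inspect gonads from lines made with and without them.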